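# Checking naïve B cell gates for memory cells

In human blood B cells gated computationally on sequencing-based surface protein signals (CITE-seq), about 30% of the IgD+ CD27− naïve gate can be cells that combined RNA, protein and receptor data classify as memory. This is a CITE-seq gating result, not expected sorting performance. The share can vary with disease, so contamination can mimic cell-intrinsic differences between groups.

Results differ between labs, so check your own gate. On limited evidence, fluorescence-sorted naïve cells from healthy adults appear much cleaner, at about 95% unmutated. In rheumatoid arthritis, a larger minority can be mutated, but only lightly. The reason for the discrepancy with CITE-seq is unknown. Conventional markers may miss some memory cells, or CITE-seq may detect CD27 poorly.

The CITE-seq mismatch can occur in healthy and infected donors, but shouldn't be assumed for other staining panels or autoimmune disease. In any system, however, reanalysis with the sorting markers cannot verify cell identity.

## Procedure

1. Start with conventional gates. Confirm that CD27 staining resolves an IgD+ CD27+ population against a fluorescence-minus-one control.
2. When comparing groups, sequence heavy-chain receptors from the naïve fractions of a few donors per group, or reconstruct them from RNA-seq. Use memory fractions as positive controls. Record isotype and mutations per sequence, because isotype misses unswitched memory and light mutation alone does not establish contamination.
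3. If memory-like sequences are common, review the staining, then pilot extra non-linear gates that keep CD20-low/mid, CD24-low/mid, CD21-mid events within the naïve gate.
4. Recheck purity and yield. In computational CITE-seq gating, the extra gates can remove roughly a third of the memory contaminants without reducing the association between contamination and disease. They lose cells and may exclude populations of interest, and their benefit in fluorescence sorting isn't established.
5. If contamination differs between groups, measure it per donor and run sensitivity analyses, or confirm findings in single cells, before claiming intrinsic effects.

## When conventional gates are enough

Conventional gates are right for reporting surface phenotype frequencies without claims about antigen experience. They also suffice for enrichment before single-cell RNA and receptor sequencing, provided each cell is reclassified and complete recovery is unnecessary. Same-marker reanalysis remains the right test of whether the sorter collected the gated events.

For group comparisons, keep the conventional gates if naïve fractions are unswitched and nearly unmutated in every group. Add the extra gates only when you have demonstrated contamination.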